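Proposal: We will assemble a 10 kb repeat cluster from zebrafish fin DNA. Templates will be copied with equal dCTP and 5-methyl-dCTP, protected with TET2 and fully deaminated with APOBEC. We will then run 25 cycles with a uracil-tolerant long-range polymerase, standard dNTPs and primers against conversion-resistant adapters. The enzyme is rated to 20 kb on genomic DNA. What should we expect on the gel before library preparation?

Review: The expectation of a product rests on a rating for natural DNA, whereas this template will have had its composition substantially changed. Performance on one kind of material need not carry over to another. Long targets are especially unforgiving, since an unfinished strand lacks the far primer site and cannot multiply normally.

With about half of the cytosines converted, I would be prepared for a faint 10 kb band or none. The applicants might then blame degraded fin DNA or the repeats, and discard usable material. Such failure is known for a converted human region of similar size, although the evidence is qualitative and does not establish what zebrafish DNA will do.

The remedy is an empirical one, with no known mechanism: include 5-methyl-dCTP in the PCR after conversion, as well as in the initial copying. It can turn a failed reaction into an efficient one, and leaves the pattern intact because it pairs with G. Please confirm that the enzyme incorporates it, then split one converted sample. Give one half standard dNTPs, and the other 100 µM dCTP, 100 µM 5-methyl-dCTP and 200 µM each of dATP, dGTP and dTTP. If the rescue carries over, the second lane should show clearly more full-length product.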